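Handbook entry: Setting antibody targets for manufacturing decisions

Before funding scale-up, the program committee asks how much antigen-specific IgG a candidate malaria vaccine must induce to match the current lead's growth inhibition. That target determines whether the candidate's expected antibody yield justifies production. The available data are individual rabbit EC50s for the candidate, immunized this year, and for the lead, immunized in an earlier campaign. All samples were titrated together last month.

The usual calculation multiplies the lead's specific IgG level by the candidate-to-lead EC50 ratio, but here that ratio includes cohort differences that joint titration cannot remove. Limited evidence suggests the target could be off two- to threefold.

1. Randomize one rabbit batch among candidate, lead and controls, and immunize concurrently, so that cohort influences are shared.
2. Derive the target and its uncertainty from those groups alone, because earlier animals reintroduce the bias.
3. Retest stored samples only for diagnosis. Changed values suggest drift or damage, while stable values unlike the fresh lead's suggest cohort or lot effects.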